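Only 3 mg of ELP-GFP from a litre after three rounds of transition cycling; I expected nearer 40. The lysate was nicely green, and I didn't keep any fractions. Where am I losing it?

My best bet is that it is staying in the hot supernatant, but without fractions that is a guess. Fortunately, you can follow the green. Take a few mL of fresh lysate through one cycle, keep every pellet and supernatant, and compare them under blue light and on a gel at equivalent loadings.

1. A green hot supernatant containing full-length fusion means incomplete precipitation. Add NaCl to 1.5 to 2 M, warm to 37 °C for 10 minutes and spin at 15,000 g for 15 minutes in a prewarmed rotor. If it barely clouds, go up to 3 M. Dilute ELP needs more heat or salt, so keep the lysate to about 30 mL per litre of culture.

2. A green pellet after the cold spin means it has not redissolved. Drain the hot pellet thoroughly, since leftover salt lowers the transition temperature, and give it 30 to 60 minutes in ice-cold PBS with gentle pipetting. Keep the hot steps below about 40 °C to limit irreversible aggregation.

3. A strong band near 27 kDa in the hot supernatant suggests cleaved GFP, which is just as green but will not pellet. Add protease inhibitors and work quickly on ice.

4. Green lysis debris means unbroken cells or insoluble fusion. Sonicate again, re-extract with cold buffer and clarify at 4 °C. If it stays insoluble, express at 18 to 20 °C overnight.

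5. A faint fusion band in the whole lysate means there was never 40 mg, as a few milligrams can look convincingly green. Try a fresh transformant in Terrific Broth.

Next time, halve the resuspension volume each round and stop when the gel is clean, often after two rounds. Keep everything until you have measured the yield, because a green supernatant can often be rescued with more salt. If NaCl will not bring it down, try 0.5 to 1 M ammonium sulfate, or use nickel resin if it has a His tag.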